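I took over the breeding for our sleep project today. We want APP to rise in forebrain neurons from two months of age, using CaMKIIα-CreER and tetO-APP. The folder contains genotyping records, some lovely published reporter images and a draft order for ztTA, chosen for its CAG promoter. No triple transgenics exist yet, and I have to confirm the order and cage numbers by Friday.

Those images only tell me that ztTA works with different partners. With neuronal CreER and tetO-APP it can produce nothing detectable, strong promoter or not. I'll change the order to ROSA-LNL-tTA, which should double or triple total APP.

The evidence is slim and the failure unexplained, so I need to see expression in our own animals. I'll request pilot cages only, induce about four triples, and run 6E10 blots with positive and nontransgenic lysates. An empty lane is a real possibility, and the full cohort waits until I see human APP.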